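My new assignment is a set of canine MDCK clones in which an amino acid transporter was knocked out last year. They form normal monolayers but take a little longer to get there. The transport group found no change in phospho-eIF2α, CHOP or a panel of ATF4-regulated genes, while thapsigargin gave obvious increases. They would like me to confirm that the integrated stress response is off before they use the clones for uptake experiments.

What would I see if these cells had been slightly short of amino acids for a year? Quite possibly these same results. Feedback can pull phosphorylation and target transcripts close to baseline while ATF4 translation stays modestly raised. An assay can pass the thapsigargin check and still miss that, so I can't confirm that the response is off.

I'll look at translation with a two-color reporter. Red protein goes downstream of the two ATF4 upstream open reading frames, and GFP gets a separate, identical promoter, giving each cell its own reference for promoter strength and bulk translation. Parent and independent clones must be transduced at under 50% and sorted alike.

All lines then need vehicle and ISRIB arms. I'll start at 500 nM ISRIB for 24 hours, use 250 nM thapsigargin overnight to show inducibility, and titrate both for MDCK.

I'll book the cytometer for four different days and record 5,000 or more singlets per sample. After taking red/GFP for every cell, I'll divide each sample's median by the median of that day's vehicle-treated parent to get R. That gives me four replicates however many cells I count, and I'll add days if they vary too much.

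I also need to put the transporter back with a blue fluorescent tag, alongside the tag alone, and compare R within the blue gate. If R stays above 1 across clones and days, and both ISRIB and the transporter bring it toward the parent, I'll tell the group that the response is active.

Two things could fool me. Green could simply be falling, so I'll plot each channel. ISRIB could lower every line equally, so I'll test for a genotype-by-treatment interaction. Support for this assay is limited and supplies no threshold, so I'd also like to see extra ribosome footprints on native ATF4 without extra mRNA. Even then, blaming the slow monolayers on this response would take a separate growth test with ISRIB.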